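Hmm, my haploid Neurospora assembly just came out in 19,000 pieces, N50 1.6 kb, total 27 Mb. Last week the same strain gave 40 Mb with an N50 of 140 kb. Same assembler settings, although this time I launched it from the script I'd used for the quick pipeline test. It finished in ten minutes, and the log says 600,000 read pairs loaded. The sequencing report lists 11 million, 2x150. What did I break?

Most likely the test script is still subsampling your reads or pointing at the small test files. For a 40 Mb genome, 600,000 pairs at 2x150 gives only 4.5x coverage, against about 82x from all 11 million. That explains the fragmentation, the missing 13 Mb and the ten-minute run.

1. Compare the input paths in this log with last week's. If they name a test directory or subset files, point the script at the full reads.

2. If the paths are right, look for a read limit, such as seqtk sample, head, reads= in BBTools or --reads_to_process in fastp. Search for 600000, and for 2400000, the equivalent number of FASTQ lines. Check any config file the script loads too.

3. If there is no limit, look for trimmed reads left over from the test. A script that skips completed steps will reuse them even when the raw inputs have changed.

4. If none of that turns it up, run seqkit stats on the raw and trimmed files to see where the reads disappear. Raw R1 and R2 should each total 11 million. A shortfall there means an incomplete copy or missing lane files, so recopy them and verify the checksums. A drop after trimming means you should check that step's log and settings.

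Once it's fixed, rerun into a fresh output directory so nothing resumes from this attempt. Check early that the log shows close to 11 million pairs, less a little for trimming. You should be back to about 40 Mb and an N50 near 140 kb. If you need the assembly before you have time to debug, just reuse the exact command from last week's log with a new output path.

For future runs, make subsampling an explicit option that is off by default, and have the script stop if estimated coverage is below about 30x.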